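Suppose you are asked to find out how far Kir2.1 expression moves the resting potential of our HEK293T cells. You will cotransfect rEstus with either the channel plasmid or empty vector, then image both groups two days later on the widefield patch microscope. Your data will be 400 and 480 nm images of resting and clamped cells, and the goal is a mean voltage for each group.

1. Hold all dishes at pH 7.4 and 23 °C so that conditions match. Select 400/10 and 480/10 nm excitation and 525/50 nm emission.
2. Collect six pairs of 1 s exposures. The ratio needs to settle, so average only pairs two through six.
3. Trace rims instead of circling whole cells. Interior spots add fluorescence mainly at 400 nm, making cells look less negative on a membrane calibration.
4. Above all, view every trace at both wavelengths, since a tidy 480 nm image can conceal those spots. Erase segments with spots or indistinct membrane labeling.
5. Keep the pixels identical for R = (F480 − background480)/(F400 − background400). The dim denominator makes accurate subtraction essential.
6. Analyze clamped cells by these same rules to obtain a matching curve, R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
7. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Conversion is unreliable near the plateaus, so report how many cells lie there alongside the Kir2.1 and empty-vector means.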